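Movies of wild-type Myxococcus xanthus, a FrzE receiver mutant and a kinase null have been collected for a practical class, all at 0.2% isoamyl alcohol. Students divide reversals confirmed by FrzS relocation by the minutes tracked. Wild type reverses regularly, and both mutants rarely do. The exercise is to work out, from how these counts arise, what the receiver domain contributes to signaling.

Write frequency as f(S), where signal S rises with stimulus and with brake removal. Suppose f rises and then collapses, a shape inferred from genetics whose mechanism is unknown. Rare reversals then have two solutions, low S and excessive S, which this dose cannot separate. Lowering S restores reversals only in the second case. Therefore, titrate all strains from zero through the wild-type plateau, expecting a brake mutant to start above wild type and cross below. Then delete the amplifier FrzZ from the receiver mutant. Restored high-dose reversals indicate excess signal.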